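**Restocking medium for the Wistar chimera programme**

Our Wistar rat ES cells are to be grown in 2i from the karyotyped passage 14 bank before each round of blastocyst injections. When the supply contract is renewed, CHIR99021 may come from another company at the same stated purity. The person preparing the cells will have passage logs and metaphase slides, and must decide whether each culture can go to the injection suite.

1. Keep injection cultures in the proven CHIR99021. Another company's product can leave half or more of the cells aneuploid after three passages, with no warning from the label or growth.
2. Reserve old inhibitor and unexposed vials before the contract ends, because you will need a control and a fallback.
3. Seed one bank vial into old and new product, each at 3 µM with 0.5 µM PD0325901. A shared starting population makes the comparison fair.
4. Passage every 48 hours at least three times, giving chromosome changes time to appear.
5. Score about 55 metaphases per culture blind, noting supplier and lot for traceability. This usually exposes a 25-point euploidy loss.
6. Compute the difference's 95% confidence interval to allow for sampling error. If it is inconclusive, rethaw and score more. If both cultures are poor, check the bank, shared reagents and slides.
7. Reject a product that clearly lowers euploidy. Restart exposed cultures from the bank in proven inhibitor, since their recovery is uncertain.
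8. Authorise the new source only when euploidy meets the injection threshold and the interval excludes an unacceptable loss.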